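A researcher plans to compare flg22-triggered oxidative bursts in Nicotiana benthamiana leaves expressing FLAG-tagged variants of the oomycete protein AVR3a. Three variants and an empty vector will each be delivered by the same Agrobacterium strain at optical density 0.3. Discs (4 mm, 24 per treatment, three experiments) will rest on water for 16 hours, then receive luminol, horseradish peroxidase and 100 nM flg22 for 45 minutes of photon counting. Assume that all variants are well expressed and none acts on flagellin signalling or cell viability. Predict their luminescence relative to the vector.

Let's start with what differs between the discs. Each has met the same Agrobacterium strain at the same density, and we are assuming that the AVR3a variants leave signalling and viability alone. Any difference would have to come from the delivery or the readout.

Could the bacteria create one? An optical density of 0.3 is roughly a few hundred million cells per mL, enough to prime or otherwise alter a leaf's responsiveness. But the vector leaves receive that dose too, and Agrobacterium's own flagellin is poorly recognised by FLS2, so it should not use up the flg22 response. To fake an effect, the bacteria would have to behave substantially differently according to which small protein they deliver, and we have no reason to expect that. They may change the absolute burst, but the ratio should hold.

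Could something run out? A 4 mm disc covers about 13 square millimetres and holds, roughly, tens of thousands of cells. Even allowing 100,000 receptors per cell, we have only several femtomoles of receptor. Against that, 100 nM flg22 in an assumed 100 microlitres supplies 10 picomoles, an excess of a thousandfold or so. Typical luminol concentrations supply several nanomoles or more, and peroxidase is catalytic. Any consumption would also be alike across treatments producing the same burst.

What about timing? The wound response from cutting fades over hours, so 16 hours on water lets it settle. The flg22 burst begins within minutes, usually peaks at roughly 10 to 20 minutes, and has largely declined by 45, so our window captures it.

We therefore expect all three variants to give a clear transient burst matching the empty vector, with peak and integrated luminescence near 100% of the control and similar timing, within ordinary disc-to-disc scatter.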